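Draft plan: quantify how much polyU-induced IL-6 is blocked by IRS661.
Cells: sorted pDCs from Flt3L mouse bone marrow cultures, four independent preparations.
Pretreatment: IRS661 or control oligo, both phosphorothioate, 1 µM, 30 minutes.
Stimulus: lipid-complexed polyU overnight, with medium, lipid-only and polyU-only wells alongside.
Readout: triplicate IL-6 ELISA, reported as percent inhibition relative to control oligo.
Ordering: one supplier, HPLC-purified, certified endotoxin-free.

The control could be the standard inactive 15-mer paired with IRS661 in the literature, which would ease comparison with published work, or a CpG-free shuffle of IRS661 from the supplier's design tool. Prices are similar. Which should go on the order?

Percent inhibition will be calculated against the control oligo, so any difference between that oligo and IRS661 enters the result. IRS661 is a 20-mer, whereas the conventional control is a 15-mer. At 1 µM each, the inhibitor wells would receive about a third more phosphorothioate backbone.

That matters with this stimulus. Phosphorothioate oligos are sticky polyanions whose nonspecific interactions tend to increase with length, and polyU depends on a lipid complex to reach endosomal TLR7. Oligo left from pretreatment could bind those complexes or interfere with their uptake, lowering IL-6 without sequence-specific antagonism. Medium and lipid-only wells could be clean, and the 15-mer could match polyU alone perfectly, while some of the apparent blockade still came from the longer oligo impairing delivery. The size of that effect is uncertain, but four preparations would simply reproduce it, and the purpose here is to put a number on inhibition.

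A shuffle matches length, charge and base composition. Its weakness is that it is untested and could accidentally be active. Excluding CpG removes the main concern about TLR9 stimulation, and the shared supplier, purification and endotoxin certification make contamination an unlikely source of difference. A design tool could still preserve or create an inhibitory motif, which would understate the effect of IRS661. The planned polyU-only wells will show how much the shuffle suppresses the response. Easier comparison with published percentages is a modest benefit, since those also depend on the cells, lipid and dose.

Order the full-length, CpG-free phosphorothioate shuffle. Before submitting it, read the sequence for a TGC at or near the 5′ end or a run of three or more Gs, and generate another if either appears.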